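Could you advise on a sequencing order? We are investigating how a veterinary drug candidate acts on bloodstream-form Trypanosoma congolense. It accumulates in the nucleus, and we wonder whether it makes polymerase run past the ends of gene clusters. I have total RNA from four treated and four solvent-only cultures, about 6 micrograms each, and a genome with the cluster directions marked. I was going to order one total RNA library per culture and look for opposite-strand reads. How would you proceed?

Order two libraries per culture. In the related T. brucei, the preparation decides which defect you see. Loss of base J gives local antisense peaks in poly(A)-selected RNA, whereas loss of histone H4v gives a broad rise in rRNA-depleted RNA, and each is nearly invisible in the other preparation. Depletion brings along roughly 10 to 100 times more baseline antisense, which probably swamps the peaks. Your species may behave differently, but with an unknown mechanism you cannot safely choose just one.

1. Divide all eight samples. Make a stranded oligo(dT)-selected library from one portion and a stranded, random-primed, depleted library from the other. Confirm that the depletion probes match your organism's rRNA.
2. Tally the two strands separately along each chromosome in 5 kb windows, advancing 1 kb at a time. Enlarge the windows if reads are scarce. Assign antisense from your cluster directions, noting that readthrough into a cluster facing the same way will be sense.
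3. Express the tallies per million mapped reads and calculate treated over solvent for each library type. Avoid scaling to total antisense or cluster interiors, which would erase a uniform rise.
4. Draw the ratios over the cluster boundaries. Look for peaks at termination sites and, separately, for elevation along entire clusters.
5. Verify that sense coverage holds steady, since a drug may disturb RNA generally. Compare antisense between the two solvent-only library sets to learn how large the background gap is in your species. If you can borrow RNA from J-null, H4v knockout and wild-type T. brucei, use it to check that each preparation detects its expected defect.
6. Label every finding with its RNA fraction, and examine both before calling the drug inactive on termination.

An increase would describe accumulated RNA. To claim that polymerase actually travels farther, follow up by measuring nascent transcripts.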